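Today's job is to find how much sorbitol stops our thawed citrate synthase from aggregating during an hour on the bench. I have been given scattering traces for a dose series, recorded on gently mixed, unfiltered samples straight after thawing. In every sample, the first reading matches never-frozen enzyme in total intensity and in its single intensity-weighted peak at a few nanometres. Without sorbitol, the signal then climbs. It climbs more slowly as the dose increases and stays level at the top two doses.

Can I take level to mean protected? That reading fails when protein has precipitated during freezing, before anyone is recording, and the additive merely keeps those particles from getting bigger. I would then expect excess scattering from the outset and a population sitting near a micron.

Here, every sample starts with the intensity and size of never-frozen enzyme, and nothing was filtered out or left to settle. Large particles scatter so strongly that even a small amount would have shown. The aggregation I care about therefore begins while the instrument is watching, and a trace that stays at its starting value means it has been prevented.

I will do the usual analysis. I will take each initial slope v, divide by the sorbitol-free slope v₀, and fit v/v₀ = 1/[1 + (L/L₅₀)^h], with L the dose, L₅₀ the dose that halves the rate, and h the steepness. Since we want the rise stopped, I will recommend the lower of the two doses that hold the baseline for the hour.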